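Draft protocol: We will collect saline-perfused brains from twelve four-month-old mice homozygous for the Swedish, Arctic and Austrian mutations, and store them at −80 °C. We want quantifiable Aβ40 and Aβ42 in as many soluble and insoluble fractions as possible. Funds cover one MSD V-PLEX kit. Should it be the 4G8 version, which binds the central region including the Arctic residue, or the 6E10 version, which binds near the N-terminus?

Comments: The only evidence offered for either option is the position of its epitope. Position shows where a mutation might interfere, but whole assays can rank differently once background, accessibility and the mixture of target forms come into play. Here the map points to 6E10, and following it risks leaving more of these low-amyloid fractions without a value.

What experience exists points to 4G8, reportedly the more sensitive kit in this material even with the Arctic change in its epitope. The claim has a single source, its cause is unknown, and it doesn't mean that 6E10 fails. It is enough to guide one purchase.

1. Buy the 4G8 kit.
2. Homogenize in Tris-buffered saline, spin for an hour at 100,000 g, and give the pellet three hours in 5 M guanidine.
3. Titrate pooled soluble extract from neat, and guanidine extract from 1:20, matching its standards for guanidine (250 mM at 1:20).
4. Confirm linearity and spike recovery for each peptide.
5. Report Aβ42/Aβ40 with the concentrations, noting that these may read low without Arctic calibrators.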